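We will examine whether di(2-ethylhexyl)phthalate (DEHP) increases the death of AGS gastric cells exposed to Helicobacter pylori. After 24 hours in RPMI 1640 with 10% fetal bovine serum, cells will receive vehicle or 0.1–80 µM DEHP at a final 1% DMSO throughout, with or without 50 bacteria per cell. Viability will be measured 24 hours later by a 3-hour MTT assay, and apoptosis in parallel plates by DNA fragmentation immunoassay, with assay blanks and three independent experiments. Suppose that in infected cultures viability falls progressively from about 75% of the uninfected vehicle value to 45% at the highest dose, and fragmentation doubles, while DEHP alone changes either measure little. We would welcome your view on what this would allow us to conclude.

The key comparison is between infected cultures with and without DEHP, set against the same comparison in uninfected cells. One concern is that 1% DMSO could stress AGS cells or alter bacterial activity. However, it is present at the same concentration in every group, including the vehicle controls. Any effect it has is therefore built into the baseline and cannot itself generate a decline that tracks DEHP dose. To account for the result, solvent exposure would have to rise with dose, which the design excludes. It might modestly influence the size of the response, but this level is generally tolerated for 24 hours.

A second concern is that MTT measures reducing activity, so slower growth or altered metabolism could resemble death, and live bacteria can reduce some dye themselves. A bacterial contribution would tend to raise the infected readings. To explain the fall, it would have to supply about 30 percentage points of signal and then be abolished by DEHP, which is unlikely at this inoculum. Neither effect would explain the doubling of DNA fragmentation, which independently indicates death. Bacterial DNA should not register in the usual nucleosome immunoassay because it lacks histones.

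The results would therefore support the conclusion that DEHP increases the death of H. pylori-exposed AGS cells in a dose-dependent manner, with apoptosis contributing. Viability falls by 30 percentage points, or 40% relative to infection alone. Since DEHP alone does little, this exceeds what the two separate effects would predict and can reasonably be called potentiation. The conclusion applies to these culture conditions and nominal doses, and leaves open whether DEHP sensitizes the cells or changes the bacteria's behaviour.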